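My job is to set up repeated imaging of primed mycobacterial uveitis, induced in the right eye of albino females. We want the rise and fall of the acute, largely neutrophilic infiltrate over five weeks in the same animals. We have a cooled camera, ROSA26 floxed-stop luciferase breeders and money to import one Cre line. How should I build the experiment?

Whatever I import will switch on the reporter throughout the mouse, wherever that promoter has been active. I'll then be measuring one small patch of a luminous animal. A label can mark the right cells and still fail if nearby tissue gives off as much light.

My instinct would be S100A8-Cre, to match the neutrophils. Yet its exposed skin glows before any inflammation, which may explain why it gives no reliable difference between eyes in living mice, even when neutrophils approach 80% of the infiltrate. I could spend the whole budget on a flat curve from diseased eyes.

So I'll order LysM-Cre. The evidence is limited, but in this model it gives contrast that peaks around day 2 and resolves by day 35. It reports myeloid cells broadly, so the neutrophil share will have to come from flow cytometry.

I'll inject luciferin ten minutes ahead, dilate the pupils, shield the ears and snout, and average three or four exposures of about three minutes. Background changes between sessions, so each score will be right eye minus left, divided by head fur flux. Before breeding a full cohort, I want a pilot in which that score beats both baseline and sham.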